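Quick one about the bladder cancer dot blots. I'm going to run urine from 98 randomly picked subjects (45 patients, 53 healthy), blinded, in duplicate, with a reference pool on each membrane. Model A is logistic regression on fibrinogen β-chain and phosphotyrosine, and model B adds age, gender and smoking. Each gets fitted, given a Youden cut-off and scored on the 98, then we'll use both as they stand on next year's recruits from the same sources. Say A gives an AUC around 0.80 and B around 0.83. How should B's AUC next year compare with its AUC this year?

Expect it to be a little lower, roughly 0.79 to 0.80, and still useful. Scoring on the subjects you fitted does reward chance patterns, but five prespecified predictors with 45 cases leave limited room for that, typically a few hundredths of AUC. The Youden cut-off flatters this year's sensitivity and specificity somewhat, but it doesn't enter the AUC at all. Recruiting from the same sources should also keep the case mix similar.

A has only two predictors and should slip less, so B's 0.03 lead may mostly disappear. With a similar sample size, sampling error of roughly 0.04 to 0.05 could also put next year's figure on either side of that estimate.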